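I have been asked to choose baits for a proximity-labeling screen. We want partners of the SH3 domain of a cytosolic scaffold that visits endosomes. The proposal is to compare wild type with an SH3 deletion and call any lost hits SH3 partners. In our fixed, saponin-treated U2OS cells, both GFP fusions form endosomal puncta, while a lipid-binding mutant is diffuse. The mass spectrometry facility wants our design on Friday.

The comparison only works if the deletion reaches endosomes about as well as wild type. Otherwise, I could lose ordinary endosomal neighbors and call them SH3 partners.

Our slides cannot establish that. Permeabilization can drain soluble protein, leaving bright puncta even when most targeting is gone. The diffuse mutant is no reassurance, since processing can also strip bound protein and scramble the ranking. These effects are inconsistent across proteins and labs, so I will check each bait live and processed.

I will express the baits at matched, near-endogenous levels and collect live confocal images at 37°C, keeping cytosol detectable and puncta unsaturated. An independent endosome marker will define the masks under one rule. After background subtraction, I will calculate 100 × summed GFP in the mask / summed whole-cell GFP for 20–30 cells per bait across transfections, with free GFP as a baseline.

If the deletion matches wild type, the screen can proceed. If it falls well short, I need an SH3 binding mutant that preserves live targeting. Friday's design will make the bait conditional on this result.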